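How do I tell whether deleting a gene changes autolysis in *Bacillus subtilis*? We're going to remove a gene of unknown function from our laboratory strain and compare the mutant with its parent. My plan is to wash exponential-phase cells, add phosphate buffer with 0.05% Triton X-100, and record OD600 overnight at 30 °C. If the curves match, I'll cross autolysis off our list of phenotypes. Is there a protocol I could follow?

**Best answer:** Add detergent-free buffer and a second temperature before you cross anything off. Matching curves in your planned assay would tell you only about lysis in Triton at 30 °C. Among lactococci, related strains can behave identically in detergent and lyse weakly in plain buffer at 30 °C, yet separate in plain buffer at 37 °C. That pattern hasn't been established for your organism, and the following layout lets you check.

1. Grow at least three independent cultures of each strain in your usual medium to the same exponential-phase density, such as OD600 0.6.
2. Collect the cells at 5,000 × g for 15 minutes at 4 °C, and wash once with 50 mM potassium phosphate, pH 7.0.
3. Divide each culture. Bring one portion to OD600 0.7 in plain buffer and the other to the same density in buffer with 0.05% Triton.
4. Load both kinds of suspension into two microplates, with matching blanks. Hold one plate at 30 °C and the other at 37 °C.
5. Measure OD600 at the start and every 15 minutes.
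6. Subtract blanks and convert to percentage lysis with 100 × (1 − ODt/OD0), where OD0 is the initial reading and ODt is the reading at time t.
7. Compare mutant and parent within each condition, asking whether the gap exceeds the variation between cultures. Make plain buffer at 37 °C a main comparison, and choose it if you can fit in only one.

If both strains hardly lyse, let the run continue longer. If they differ in Triton as well as in plain buffer, your original detergent assay will do for later work. If both lyse clearly and equally, record no difference under the conditions you tested. If they separate only without detergent, use that condition from then on and report the phenotype with its buffer and temperature.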